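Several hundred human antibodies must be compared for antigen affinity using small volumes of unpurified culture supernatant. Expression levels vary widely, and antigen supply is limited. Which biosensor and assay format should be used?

Use anti-human Fc capture biosensors (AHC or AHC2) on a BLI instrument, capturing each antibody directly from supernatant and measuring monomeric antigen in solution. Capture purifies the antibody on the tip, and the kinetics don't depend on knowing its concentration. This orientation also avoids avidity from bivalent IgG.

Load to a threshold of about 0.5 to 1 nm, diluting high expressers and giving poor ones up to 10 minutes. Follow with a 2 minute buffer baseline, 5 minute association and 10 minute dissociation at 1,000 rpm. Include an antibody-loaded buffer reference for drift and an irrelevant IgG for nonspecific binding.

Screen at one antigen concentration, typically 100 nM. Tilted-bottom 384-well plates need only 40 to 80 µL per well, if your instrument accepts them, and antigen wells can be reused over several cycles. Regenerate with 10 mM glycine at pH 1.7, repeating a control antibody periodically to catch depletion, evaporation or sensor wear.

Rank by off-rate and approximate KD, then rerun the best with five to seven antigen concentrations and longer dissociation.

Protein A sensors are a reasonable alternative for serum-free supernatants and also give titers. Some antibodies leave Protein A faster once antigen binds, which a buffer reference cannot correct, so if your reruns use long associations on it, confirm the purified finalists by covalent coupling. If the antigen carries a human Fc tag, cleave it or use anti-CH1 (FAB2G) sensors, remembering that dimeric antigen gives only apparent affinities.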